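At a glance, a receptor model with its ligand lying backwards looks like a failure, and you would delete it. But computational drug screening uses only the emptied pocket. That model can outperform those with the expected pose, possibly because its shape accommodates other active compounds.

You might be as quick to dismiss a destroyed gene as the reason that a cell line fails only when hot. Surely the cells would suffer at any temperature? Yet heat can make a spare protein necessary, so discarding such mutations can discard the answer.

Each time, a sensible expectation becomes a veto, and an unusual success never gets tested.

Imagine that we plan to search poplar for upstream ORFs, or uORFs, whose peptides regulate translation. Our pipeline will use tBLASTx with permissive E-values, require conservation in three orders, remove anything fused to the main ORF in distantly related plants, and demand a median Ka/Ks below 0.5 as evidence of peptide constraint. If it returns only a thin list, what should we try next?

Ask which step rejects on mere occurrence, however rare. Such a step strips out any class of real cases that shows the forbidden feature occasionally, and more data only gives it more opportunities. Here that is the fusion step. It is meant to remove misannotated beginnings of proteins, but regulators' genes can make fused splice variants too. Like the backwards ligand and the destroyed gene, they look disqualified, and we could wrongly decide that poplar has few regulators.

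How much fusion to tolerate has to be learned from known regulators, and they can reach about a quarter of homologous transcripts, spread across flowering plants. So reopen the fusion rejects. For each with ten or more transcripts, compute fused over fused plus separate. Restore those below 0.3, which accommodates the known plant families, provided they meet the conservation criteria. Mark the ones just under that value as undecided, and put them into reporter assays.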